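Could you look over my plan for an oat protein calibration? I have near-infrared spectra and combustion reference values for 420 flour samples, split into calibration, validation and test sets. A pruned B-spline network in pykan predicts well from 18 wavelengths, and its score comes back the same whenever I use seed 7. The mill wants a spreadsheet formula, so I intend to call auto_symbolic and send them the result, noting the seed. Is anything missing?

Yes, repeat the extraction, even at seed 7. Choosing and fitting a function for each edge can apparently magnify rounding differences, so a reproducible network may yield a good formula today and a useless one tomorrow.

Run about ten seeds. Rerun at least three, including the worst and the one you will send, about six times each, in the same process and in fresh ones. Confirm that the networks match, and save every formula immediately.

Just before each conversion, pass all calibration spectra through the pruned network, since pykan uses its latest cached activations. Afterwards, refit the constants jointly for about 200 steps without the sparsity penalty.

On validation flours, record both accuracies, term count and fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², where e and n are formula and network predictions. Count fidelity below roughly 0.5 as failure. This provisional cutoff catches only disasters, so check protein errors too.

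Choose before opening the test set. Report coefficients, seed and test score, plus median, range and failures, separately within and between seeds. Also try Chebyshev edges, which give a formula without conversion.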